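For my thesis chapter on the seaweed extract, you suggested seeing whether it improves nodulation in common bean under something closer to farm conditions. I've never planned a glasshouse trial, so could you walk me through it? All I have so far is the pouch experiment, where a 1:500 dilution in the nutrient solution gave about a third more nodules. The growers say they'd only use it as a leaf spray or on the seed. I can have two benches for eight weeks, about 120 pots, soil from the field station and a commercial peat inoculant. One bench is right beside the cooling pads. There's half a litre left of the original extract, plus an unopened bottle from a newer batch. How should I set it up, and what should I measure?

I'd test seed treatment and leaf spray against an untreated control, with a root drench to link back to your pouch result.

1. Use seven treatments: the control, plus each route with each extract batch. Sixteen pots each makes 112. Give every pot water by whichever routes it isn't receiving extract, so that one control serves for all.

2. Put eight blocks on each bench, each containing all seven treatments in random order. This keeps the cooling pads from biasing the comparison.

3. Sieve and mix the soil, leave it unsterilised, and fill 2 to 3 litre pots. Test pH, phosphorus and mineral nitrogen first. If nitrate is high, dilute with sand, since it suppresses nodulation.

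4. Inoculate all seed at the label rate just before sowing. Sow three per pot, thin to one, and feed without nitrogen. Aim for about 25 °C by day and 18 °C at night.

5. Follow label rates for the extract if there are any. Otherwise, I'd coat seed with a 1:10 dilution at 10 mL per kg and dry it before inoculating, checking germination beforehand. Spray or drench (100 mL per pot) at 1:500, one and three weeks after emergence. Cover the soil and spray away from other plants, or runoff and drift will blur the treatments. Half a litre is ample.

6. Harvest block by block at early flowering, around five to six weeks, leaving time for delays. Wash roots over a sieve, and freeze any you can't count promptly.

7. Make nodule number your primary outcome. Also record nodule, root and shoot dry weights, the proportion of fresh nodules that are pink inside, and shoot nitrogen if affordable, since extra nodules don't always fix more.

Analyse counts with a negative binomial model including block, comparing each route with the control and then testing for batch differences. If only the drench works, try application in the furrow next, which growers might accept. Before ruling out the spray, try weaker as well as stronger dilutions and an earlier start, since the dose and timing that suit roots may not suit leaves.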